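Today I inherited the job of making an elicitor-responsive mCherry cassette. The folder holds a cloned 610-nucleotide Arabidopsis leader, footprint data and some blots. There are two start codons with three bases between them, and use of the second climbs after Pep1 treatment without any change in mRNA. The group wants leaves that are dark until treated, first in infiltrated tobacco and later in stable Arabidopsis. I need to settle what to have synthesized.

My first thought is to start mCherry at the second codon and knock the first out of frame. But that only deals with ribosomes that actually initiate at the first. Any that scan past will make mCherry in untreated leaves.

So I need a better decoy, which means a strong context and extra distance together. I should expect residual glow with either alone. I feel uneasy about strengthening a start that I want bypassed later, but elicited bypass can survive that. It can also survive losing the native downstream coding region, so I will leave that out.

I will keep all 610 nucleotides, since the end of a leader may not switch by itself. Immediately before the first start I will put an adenine-rich consensus with a purine at −3. Between the starts I will add five histidine codons and one more base. Three native bases plus 15 plus one gives 19, which is not a multiple of three. Then I must check for accidental start codons, and for decoy-frame stops ahead of mCherry that might let ribosomes reinitiate.

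The order should also include frameshift-only, context-only and spacer-only versions, with in-frame counterparts as positive controls. Each gets mock and Pep1. I will blot as well as image, because a dark leaf can still contain protein, and use RT-qPCR to confirm that protein rises without its message. If I see leak or feeble induction, I will move the spacer length in threes and tune the context.

A faint resting band in tobacco would not sink the design. Agrobacterium may itself trigger immunity, and the host is different, so I will judge tightness in the stable lines.

The evidence is mostly qualitative, from one leader with an unknown mechanism, so 15 is only my first guess. I will also check the footprints and folder for signs that our leader depends on an upstream reading frame or downstream hairpin. If it does, I will preserve that element, and this recipe may not transfer.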